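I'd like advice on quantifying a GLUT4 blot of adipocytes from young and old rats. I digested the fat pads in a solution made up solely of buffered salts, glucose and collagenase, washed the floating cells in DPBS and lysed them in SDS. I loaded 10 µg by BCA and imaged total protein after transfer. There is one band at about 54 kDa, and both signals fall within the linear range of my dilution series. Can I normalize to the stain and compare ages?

Yes, you can. Total protein becomes misleading when adipocytes are isolated with BSA, which lingers through washing, pads the protein measurement and can produce a spurious band just above GLUT4. Your digest contained only salts, glucose and enzyme, and your washes were DPBS, so there was no BSA to carry over.

Subtract background from each GLUT4 band and from the corresponding whole-lane stain, then divide the first by the second. Express each value relative to the mean for young animals on that membrane, and compare ages with each rat as one biological replicate.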